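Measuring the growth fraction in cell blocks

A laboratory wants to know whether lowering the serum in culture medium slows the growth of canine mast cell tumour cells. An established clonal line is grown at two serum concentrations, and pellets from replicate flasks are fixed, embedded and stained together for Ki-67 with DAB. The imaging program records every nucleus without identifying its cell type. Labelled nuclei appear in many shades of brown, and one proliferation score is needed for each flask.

Set one threshold above the negative control's background, check the overlays, and calculate 100 × positive nuclei / total nuclei for each flask. Compare conditions using flasks as replicates.

In inflamed tumour tissue, weak nonspecific staining of granulocytes can inflate this index, and counting only dark nuclei per mm² may help. A clonal line contains neither granulocytes nor reactive stroma, so that source of error is absent. Keep the lightly labelled nuclei, since removing them would discard cycling tumour cells. The conventional percentage answers the question.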